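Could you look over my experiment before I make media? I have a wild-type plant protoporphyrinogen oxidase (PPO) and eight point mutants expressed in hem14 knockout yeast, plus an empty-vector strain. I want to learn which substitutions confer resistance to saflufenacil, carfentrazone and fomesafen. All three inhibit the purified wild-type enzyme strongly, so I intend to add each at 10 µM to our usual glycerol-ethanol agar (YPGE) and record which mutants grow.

Find a separate pH and dose for each herbicide that nearly stop your wild-type strain before you plate any mutants. Effective concentrations in agar can be 200–600 times the enzyme IC50, so at 10 µM sensitive and resistant strains may look identical. A shared medium adds to the problem, because saflufenacil works better at pH 3, while carfentrazone works better around pH 6–7.

1. Autoclave two lots of YPGE, let them cool, and then adjust one to pH 3 and the other to pH 6. Heating agar with acid breaks it down. Avoid settling on pH 5. The uncharged share of a weak acid, 1/(1 + 10^(pH − pKa)), probably governs entry, and for saflufenacil (pKa 4.4) it is roughly five times smaller there than at pH 3. Carfentrazone's preference cannot be predicted this way.
2. Dissolve the herbicides at 100 mM in DMSO. Begin with saflufenacil at 500 µM (5 mL per liter) in the pH 3 lot and carfentrazone at 100 µM (1 mL per liter) in the other. Confirm that they stay dissolved, and write down whether you bought carfentrazone ester or acid.
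3. Include solvent-only plates at the same pH, with 0.5% and 0.1% DMSO, respectively. Only the empty-vector strain should fail on these.
4. Spot wild type across a twofold series around those doses at both pH values, and keep the conditions that leave almost no growth. Spend your effort here, since the suggested doses rest on limited evidence and your host, promoter, enzyme and inoculum may change them.
5. Test the mutants alongside wild type with about four independent cultures each, judging growth relative to the corresponding solvent plate.

Be prepared for fomesafen to leave wild type growing even at 500 µM at either pH. Poor entry, efflux and metabolism are all unproven explanations. Mutant growth would then be uninformative, and you would need purified enzyme or whole plants. Finally, do not convert your plate doses into potency rankings or field resistance levels.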